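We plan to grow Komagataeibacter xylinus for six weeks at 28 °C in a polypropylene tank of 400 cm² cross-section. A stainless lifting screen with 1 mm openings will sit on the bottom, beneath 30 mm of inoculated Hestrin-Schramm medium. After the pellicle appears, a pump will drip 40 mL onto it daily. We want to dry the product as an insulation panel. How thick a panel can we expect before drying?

Your support is in one place and your growth is in another. A support can secure a forming material only if the two meet. Otherwise, a layer made at the surface remains loose, and when added liquid covers it, another can begin independently overhead.

Your first pellicle will form 30 mm above the screen. The pump delivers 1 mm a day, enough to submerge it as its weight increases, and the same fate awaits its successors. After six weeks, expect well over a dozen thin, unbonded sheets. Measuring the height of that stack would give you a thickness for a panel that doesn't exist.

Move the screen up to the initial liquid surface and fasten it rigidly and level, so that the first pellicle forms within the mesh. Provided it is woven, keep the screen you have. Its 1 mm openings admit enough cellulose to anchor the pellicle and release it with little waste, whereas 0.2 mm gives no anchorage and 2 mm increases harvest losses. Start the pump once that pellicle is established, leave the screen fixed, and allow headspace for a single wet slab of roughly 35 mm.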